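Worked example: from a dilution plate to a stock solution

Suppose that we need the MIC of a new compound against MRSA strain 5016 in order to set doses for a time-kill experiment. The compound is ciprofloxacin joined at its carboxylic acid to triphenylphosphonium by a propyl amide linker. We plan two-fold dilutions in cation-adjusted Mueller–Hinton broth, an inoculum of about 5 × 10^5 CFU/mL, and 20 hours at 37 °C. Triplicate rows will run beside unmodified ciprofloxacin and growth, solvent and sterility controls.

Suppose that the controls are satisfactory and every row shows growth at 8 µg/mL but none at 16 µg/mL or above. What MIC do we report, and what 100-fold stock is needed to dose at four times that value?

The MIC is the lowest tested concentration that prevents visible growth. Here all three rows agree and the controls are satisfactory. The true threshold lies above 8 and no higher than 16 µg/mL, which is the normal resolution of a two-fold series.

One possible concern is that the triphenylphosphonium group, a lipophilic cation, could disturb bacterial membranes and contribute to inhibition. Simple short-chain phosphonium salts are generally weak antibacterials, although attachment to a larger molecule can increase that activity. Even a large contribution would leave this calculation unchanged, because the tag is part of the compound, and the same intact compound goes into the time-kill experiment. A tag-and-linker control would be needed only to attribute the activity to a particular mechanism.

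The MIC to report against MRSA 5016 is therefore 16 µg/mL. Four times that is 64 µg/mL, so the 100-fold stock is 6,400 µg/mL, or 6.4 mg/mL, weighed as the same salt form used for the plate. Adding 100 µL of stock to 9.9 mL of culture gives the required dose, with a matching 1% of solvent in the control.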